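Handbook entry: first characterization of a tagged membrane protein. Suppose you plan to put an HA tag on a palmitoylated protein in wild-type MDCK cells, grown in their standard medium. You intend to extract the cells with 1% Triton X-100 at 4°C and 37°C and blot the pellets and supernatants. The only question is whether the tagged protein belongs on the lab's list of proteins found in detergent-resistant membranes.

1. Check the purpose. Comparing strains or treatments calls for an intermediate extraction, starting at 20°C, since samples that match in the cold and the warm can differ in between. Classifying one protein in wild-type cells needs only the yes-or-no answer that the usual temperatures provide.
2. Extract equal aliquots at 4°C and 37°C, so that temperature is the only variable.
3. Blot equal volumes of volume-matched fractions, so that the bands are comparable.
4. If the protein pellets at 4°C and dissolves at 37°C, add it to the list.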